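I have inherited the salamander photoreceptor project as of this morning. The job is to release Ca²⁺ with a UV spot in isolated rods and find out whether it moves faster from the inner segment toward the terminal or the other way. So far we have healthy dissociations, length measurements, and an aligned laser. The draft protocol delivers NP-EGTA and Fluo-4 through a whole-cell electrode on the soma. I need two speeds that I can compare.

My first concern is that electrode. NP-EGTA chelates Ca²⁺, so I would be attaching an endless supply of fresh buffer while washing out the rod's own. In hair cells this arrangement can slow spread severalfold and invent a preferred direction, probably by acting as a sink. I cannot assume the same size of effect in rods, but known concentrations are not worth the risk. I will leave the cells unpatched and use esters.

I will start with NP-EGTA AM and Fluo-4 AM at 20 µM each, plus 250 µM sulfinpyrazone, for 40 minutes, followed by three rinses. That recipe is meant for rodent explants at 37°C, so I need amphibian saline, a cooler incubation, and perhaps less ester.

Then I will flash either end, beginning near 5 ms, convert each pixel to (F − F₀)/F₀ using its preflash mean, and take the slope of distance against half-rise time. Since loading will vary, I will compare similarly sized responses within each batch. Patching a few rods separately would show whether the electrode matters here.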